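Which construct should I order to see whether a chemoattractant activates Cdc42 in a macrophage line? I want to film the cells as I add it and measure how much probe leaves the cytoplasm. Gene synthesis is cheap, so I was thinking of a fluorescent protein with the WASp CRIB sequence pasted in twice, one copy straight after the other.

Go for a single WASp CRIB on dimericTomato. Your double version is known to sit at the plasma membrane ahead of stimulation in HeLa cells with a recruitable Cdc42 activator, and a probe that is already there can't report by arriving. In those cells the dimer partly prevents this while responding roughly twice as strongly as one domain. Macrophages may differ, so a double version would need imaging at rest, with and without an activator construct, before use. Since you haven't built anything yet, order the dimericTomato fusion.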